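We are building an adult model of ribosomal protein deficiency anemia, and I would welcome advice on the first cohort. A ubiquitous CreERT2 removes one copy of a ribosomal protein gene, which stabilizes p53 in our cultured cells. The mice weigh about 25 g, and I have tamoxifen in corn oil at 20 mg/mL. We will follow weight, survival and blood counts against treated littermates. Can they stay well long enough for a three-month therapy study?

Give that tamoxifen subcutaneously, once your animal protocol allows it. Although your interest is marrow, the driver will also act in intestine and may leave p53 primed there. In that state, intraperitoneal dosing in oil can provoke severe gut damage. Only mutants would suffer, so you could abandon a usable model as lethal while the littermates looked fine.

The course is 3 mg on the first day and 2 mg on each of the next three, which is 150 µL followed by 100 µL doses of your stock. Choose a fresh spot on the back each time and make sure no oil escapes.

I am extrapolating from modest experience with a single Mdm2 allele, so test a handful of mice before committing. Take daily weights and examine gut and marrow five and ten days after starting. Establish deletion by PCR and look for p53 accumulation, then recheck deletion when the study closes.

If diarrhea or wasting appears early, run the two routes side by side with dose and deletion matched before judging the model unworkable.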